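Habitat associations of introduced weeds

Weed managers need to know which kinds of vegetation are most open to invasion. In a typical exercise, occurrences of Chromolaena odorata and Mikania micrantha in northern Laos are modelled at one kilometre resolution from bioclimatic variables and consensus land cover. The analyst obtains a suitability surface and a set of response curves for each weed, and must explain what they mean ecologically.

Consensus layers are made by pooling several classified maps, so a middling score can mean either partial cover or a split verdict. Weeds recorded where verdicts split can show falling suitability for almost every class, which a literal reading mistakes for avoidance or a liking for margins.

Before interpreting the curves, map the leading class's score in each cell, considering every land class, fitted or otherwise, and no open water. Check whether suitable cells and occurrences score below the background. If so, describe their land cover as uncertain and leave habitat preference open until independently surveyed.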